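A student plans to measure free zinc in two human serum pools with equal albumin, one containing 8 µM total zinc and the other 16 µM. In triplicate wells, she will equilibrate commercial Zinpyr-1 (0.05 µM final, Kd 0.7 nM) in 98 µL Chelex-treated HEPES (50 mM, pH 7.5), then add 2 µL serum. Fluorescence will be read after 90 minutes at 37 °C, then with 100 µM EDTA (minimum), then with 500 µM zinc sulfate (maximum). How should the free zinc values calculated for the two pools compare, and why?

I'll start with what sets free zinc in the well. After 50-fold dilution, the pools supply 160 and 320 nM zinc against roughly 12 µM albumin. Albumin's main zinc site is far from saturated, so free zinc follows the ratio of bound zinc to empty sites. Dilution barely changes that ratio, and doubling zinc at equal albumin should about double it.

If she got a wrong answer despite good minimum and maximum readings, where would I look? Contaminating zinc would escape those controls, because EDTA removes it along with serum zinc. A few nanomolar could light up a probe-only well appreciably. Once serum is added, though, that zinc joins the albumin-buffered pool and has to be compared with 160 and 320 nM. An extra 10 nM gives a ratio of 1.94, and even 50 nM gives 1.76. Pulling it down to 1.5 would take 160 nM, which is unlikely with Chelex-treated buffer and clean plastics.

The probe could also disturb what it measures by taking zinc from albumin. At 50 nM and partial occupancy, it holds roughly 10 to 30 nM, a modest share of either pool. It lowers both values a little and leaves the ratio nearly intact.

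Finally, not all serum zinc exchanges. If roughly 1 to 2 µM in each pool is locked in proteins such as alpha-2-macroglobulin, the ratio rises to about 2.1 to 2.3, which is again a small change.

I expect the 16 µM pool to give about twice the free zinc of the 8 µM pool, with both around a nanomolar or below. She should calculate each as 0.7 nM × (F − Fmin)/(Fmax − F), without multiplying by 50, because albumin buffers the free concentration. The raw fluorescence will differ by less than twofold, and the ratio will be more trustworthy than the absolute values.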